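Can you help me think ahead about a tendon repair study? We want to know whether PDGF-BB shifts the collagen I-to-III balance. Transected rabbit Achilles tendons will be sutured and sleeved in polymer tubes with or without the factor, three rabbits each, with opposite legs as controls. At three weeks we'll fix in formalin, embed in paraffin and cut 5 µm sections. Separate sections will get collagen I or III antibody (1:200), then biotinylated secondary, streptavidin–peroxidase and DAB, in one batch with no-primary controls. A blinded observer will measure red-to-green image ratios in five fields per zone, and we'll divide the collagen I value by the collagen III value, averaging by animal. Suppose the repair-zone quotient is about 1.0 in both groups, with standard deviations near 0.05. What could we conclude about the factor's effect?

You could conclude very little, because this measurement would probably give about 1.0 whether or not PDGF-BB shifted the collagen balance.

Unstained tissue has a red-to-green ratio near 1, and brown DAB absorbs in both channels, so staining raises that ratio only modestly. As a rough illustration, moderate staining might give 1.2 and much heavier staining 1.3, making a quotient of just 1.08. Enzyme amplification and DAB saturation flatten the response further. Even a twofold change in collagen could therefore disappear within your 0.05 scatter with three rabbits per group.

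Blinding and single-batch staining prevent bias, but compression shrinks the difference even when both groups share it. Nor does 1.0 mean equal amounts of the two collagens, since the antibodies differ in affinity and epitope access.

Before fixing, reserve part of each repair zone to measure type-specific collagen peptides by mass spectrometry, and use the staining to show where each type lies. Add animals too if you want to exclude a moderate effect.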